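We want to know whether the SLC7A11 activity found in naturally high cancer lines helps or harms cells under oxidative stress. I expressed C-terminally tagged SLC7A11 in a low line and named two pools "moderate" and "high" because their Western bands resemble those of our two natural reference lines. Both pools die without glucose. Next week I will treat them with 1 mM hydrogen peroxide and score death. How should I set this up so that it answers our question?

First establish how much cystine those pools take up. Introduced SLC7A11 tends to give less uptake than endogenous protein at equal band intensity, even at moderate levels. It probably competes with other transporters for SLC3A2 to reach the surface, while your blot counts it regardless. Your "high" pool could therefore be functionally moderate. That could reverse your answer, because roughly fivefold uptake can protect against this peroxide dose, whereas uptake approaching tenfold can increase death. Both levels sensitise cells to glucose withdrawal, so that observation does not settle it.

1. Make additional pools, including some with bands clearly stronger than the high reference.
2. Plate all pools, the parent and both references in 12-well plates. Keep them unstressed, since peroxide raises uptake and glutamate depletion lowers it.
3. Add medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well. Incubate within the linear range, wash, lyse and count. Check specificity with erastin, and measure cell number and protein in parallel wells.
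4. Calculate fold uptake as background-corrected counts per cell divided by the same quantity in the parent. Moderate lines are typically around two- to fivefold and high lines around tenfold, but your own references set the targets.
5. Select and rename pools by uptake. This step matters most, so keep a matching pool however excessive its band looks.
6. Divide uptake per unit of total protein by normalised band intensity, and compare pools with references to estimate your shortfall.
7. Run the peroxide challenge on the selected pools, parent and references together, with untreated controls. Check that each pool behaves like its reference before drawing your conclusion.

The mismatch is known from only a few tagged lines, so apply no fixed correction. Competition is unproven, and the tag or cell background could contribute. If the cause matters, measure surface SLC7A11 and see whether extra SLC3A2 closes the gap.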